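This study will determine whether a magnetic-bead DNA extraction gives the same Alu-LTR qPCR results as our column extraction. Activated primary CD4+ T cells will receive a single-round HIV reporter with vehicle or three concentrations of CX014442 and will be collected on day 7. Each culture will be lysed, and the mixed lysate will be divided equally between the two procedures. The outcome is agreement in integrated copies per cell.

The analysis will use the day 7 collection alone. A late harvest distorts comparisons of initial integration across doses in these cells, because untreated copies decline steeply after day 3 while those under CX014442 above its IC50 persist. Such comparisons need an early measurement as well. Here, however, each comparison is between halves of one lysate. Whatever happened during culture happened to both halves, so it cannot create a difference between the extractions.

Paired extracts will be assayed on the same plate by nested Alu-LTR qPCR. Uninfected cells and reactions without Alu primers will provide a background estimate for each procedure, and corrected counts will be normalized to CCR5. Pairs with a signal near background will be listed separately.

For every quantifiable pair, we will calculate the logarithm of the bead result divided by the column result. We will report the back-transformed mean, its confidence interval and the limits of agreement, and plot the log ratios against mean copy number. We will adopt the beads if agreement falls within the laboratory's preset tolerance.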